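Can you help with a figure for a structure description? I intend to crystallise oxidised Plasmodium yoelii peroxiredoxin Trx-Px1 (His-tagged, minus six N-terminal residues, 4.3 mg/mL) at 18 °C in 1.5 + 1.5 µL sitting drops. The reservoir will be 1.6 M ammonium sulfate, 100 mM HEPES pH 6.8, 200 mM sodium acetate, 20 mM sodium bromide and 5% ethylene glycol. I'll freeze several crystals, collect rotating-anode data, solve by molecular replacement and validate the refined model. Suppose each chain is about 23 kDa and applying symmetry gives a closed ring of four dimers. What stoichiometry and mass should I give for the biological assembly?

Four dimers make eight chains, and eight chains of about 23 kDa come to about 184 kDa. The judgement lies in whether that ring is a meaningful assembly or just the way dimers pack in concentrated ammonium sulfate.

Needing symmetry to complete the ring is no evidence against it, since oligomers often sit on crystallographic axes. For it to be merely packing, the contacts between dimers would have to be incidental lattice contacts. Typical 2-Cys peroxiredoxins, however, are well known to build closed rings from two alternating interfaces, one joining the β-sheets within each dimer and the other joining neighbouring dimers. A closed ring in this family is therefore much more likely to reflect real self-association, and you can see whether it uses those interfaces as you draw the figure. Oxidation often loosens such rings, so dimers may coexist with them or predominate on dilution, but that would not make the ring an artefact.

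You might also hesitate because five dimers is the more familiar arrangement. Ring size does vary in this family, though, and molecular replacement with a monomer or dimer does not impose it. Mistaking five dimers for four would require a gross error in the solution, which would not survive refinement and validation.

I would give the biological assembly as a homo-octamer, a tetramer of dimers or (α₂)₄, of about 184 kDa. Show it down the ring axis with each dimer in its own colour and its two chains in light and dark shades. A suitable legend would be: "Oxidised P. yoelii Trx-Px1 forms an octameric ring of four homodimers in the crystal (calculated mass approximately 184 kDa for the crystallised construct). The assembly was generated by applying crystallographic symmetry."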